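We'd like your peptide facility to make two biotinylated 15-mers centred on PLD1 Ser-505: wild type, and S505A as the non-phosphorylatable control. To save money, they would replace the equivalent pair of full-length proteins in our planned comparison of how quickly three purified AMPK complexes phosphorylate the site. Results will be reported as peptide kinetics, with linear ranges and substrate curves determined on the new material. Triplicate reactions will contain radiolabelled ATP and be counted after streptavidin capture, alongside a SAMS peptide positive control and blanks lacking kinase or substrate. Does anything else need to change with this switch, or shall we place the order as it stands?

Cutting PLD1 down to fifteen residues removes its folded structure and any distant contacts with the kinase, so the three complexes might rank differently on the peptide than on the protein. That would matter if you were claiming rates for intact PLD1, but you are reporting peptide kinetics. Seven residues on either side of Ser-505 also cover the main positions AMPK recognises, from the hydrophobic residue around minus five, through the basic positions, to the hydrophobic residue around plus four.

Radiolabel counting doesn't identify which residue took the phosphate, so neighbouring serines or threonines could contribute. Your S505A peptide deals with that, as it retains those residues and will show how much labelling occurs without Ser-505. Any counts above its blanks would be informative and would not mean the synthesis had failed.

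Peptides often need higher concentrations than their parent proteins, and reusing the old reaction conditions could have misled you. You are already determining linear ranges and substrate curves on the new material, though, which is also where you would establish the amount that the streptavidin can capture. Capture through biotin means recovery doesn't rely on the peptide having enough positive charge to stick to phosphocellulose, and the two versions should be recovered alike. I take your SAMS control to be the biotinylated form, as it is going through the same capture.

The remaining background comes from free ATP carried through the washes and from AMPK phosphorylating itself, possibly to different extents in the three complexes. The blanks lacking kinase and substrate cover those respectively. SAMS will show whether each preparation is active, so a low rate on the PLD1 peptide won't be confused with a dead enzyme, and it gives you a common reference for comparing them.

The design already accommodates what changes when you move from proteins to peptides. Please go ahead and order the wild-type and S505A pair as specified.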